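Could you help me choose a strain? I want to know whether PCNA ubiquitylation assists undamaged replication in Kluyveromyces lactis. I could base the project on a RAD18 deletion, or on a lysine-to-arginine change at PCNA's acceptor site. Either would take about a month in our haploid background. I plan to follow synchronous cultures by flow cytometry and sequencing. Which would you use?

One of your options changes a core component of the process you're timing. Its functions depend on shared structure, so even a tiny edit can harm several and inflate the importance of the one you meant to remove. Pharmacologists see this with a BRAF mutation intended to separate kinase pairs: it also weakens binding of some drugs, whose effects then look overly dependent on pairing.

Your substitution might similarly give you a poorer clamp, whose sluggishness you'd ascribe to missing ubiquitin.

I'd lead with the deletion. In fission yeast, K164R can slow bulk replication and lower DNA-bound Polε, while rad18Δ leaves both nearly normal, so the mutant PCNA is probably partly defective. Experience varies between labs, and I can only suspect it in your species. Check by making the substitution and the double mutant as controls, and trust defects common to both singles that get no worse together. Flow cytometry may miss the real effect, so compare sequencing profiles at equal overall progress, looking for late regions that lag in the deletion.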